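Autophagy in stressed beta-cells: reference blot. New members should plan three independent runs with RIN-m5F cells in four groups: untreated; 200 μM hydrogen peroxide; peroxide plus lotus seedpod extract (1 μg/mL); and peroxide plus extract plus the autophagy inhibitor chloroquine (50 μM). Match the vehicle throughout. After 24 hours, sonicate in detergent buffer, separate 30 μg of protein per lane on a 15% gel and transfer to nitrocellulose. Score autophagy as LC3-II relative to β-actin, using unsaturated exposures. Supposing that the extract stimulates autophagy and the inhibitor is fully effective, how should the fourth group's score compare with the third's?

Chloroquine blocks autophagy at its last stage, in the lysosome, and leaves autophagosome formation running. This matters because LC3-II is made as autophagosomes form and is partly destroyed when they are digested, so the band reflects the balance of production and removal. In the third group, the extract drives LC3-II production while working lysosomes clear it. In the fourth, production continues but clearance stops, and LC3-II accumulates over the 24 hours.

The fourth group should therefore score higher than the third, even though its cells complete less autophagy. Do not read the stronger band as extra autophagy or as failure of the inhibitor. The difference between these two groups estimates flux, meaning the LC3-II that would otherwise have been degraded.

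To test whether the extract increases flux, add a peroxide plus chloroquine group and compare the chloroquine-induced rise with and without extract. Blotting for p62, which should also accumulate, is a useful check. For flux measurements, adding chloroquine for only the last two to four hours limits toxicity and saturation.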